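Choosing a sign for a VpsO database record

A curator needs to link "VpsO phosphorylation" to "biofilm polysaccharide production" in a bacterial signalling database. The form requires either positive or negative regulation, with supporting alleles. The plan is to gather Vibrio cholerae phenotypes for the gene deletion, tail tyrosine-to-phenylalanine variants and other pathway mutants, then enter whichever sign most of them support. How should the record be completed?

Likely fault: A majority vote counts alleles that do not isolate phosphorylation. Deleting VpsO removes the whole protein and almost all output. Certain tail substitutions also reduce output, in one strain at least, although catalytically dead VpsO with an intact tail increases it. Filing those substitutions under "phosphorylation absent" produces the wrong sign.

Fix: Sort the evidence by what each allele changes, and let the alleles with all tyrosines preserved decide. Look for three comparisons with the parent. The dead kinase makes more polysaccharide. Deleting or inactivating the phosphatase gives more phosphorylation and less polysaccharide. Adding the dead kinase to the phosphatase deletion overrides its colony defect.

Verification: Prefer direct polysaccharide measurements accompanied by kinase protein blots, as abundance varies among these mutants. Look for loss of phosphotyrosine in the double mutant, since a blank lane means little when the phosphatase is active. Do not derive individual site annotations from these strains.

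Resolution: Enter negative regulation for overall phosphorylation, naming the strain. Record the deletion and substitutions as separate allele phenotypes.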